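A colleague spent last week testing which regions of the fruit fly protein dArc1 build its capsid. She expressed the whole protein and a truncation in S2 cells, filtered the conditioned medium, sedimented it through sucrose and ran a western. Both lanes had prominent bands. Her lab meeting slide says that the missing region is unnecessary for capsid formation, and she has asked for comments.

Such bands come from whatever sediments, which could be capsids or membrane scraps bearing aggregated protein. An assembly failure can therefore look like success. The precedent, from Gag, is narrow, so she should check dArc1 by electron microscopy. She should examine sectioned cells and pellets from independent transfections, with whole-protein and empty-vector controls. Recognizable mutant capsids would support her claim, whereas only irregular deposits, beside a normal control, would contradict it. Meanwhile, the slide should say that the truncation is released in pelletable form and its assembly is undetermined.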